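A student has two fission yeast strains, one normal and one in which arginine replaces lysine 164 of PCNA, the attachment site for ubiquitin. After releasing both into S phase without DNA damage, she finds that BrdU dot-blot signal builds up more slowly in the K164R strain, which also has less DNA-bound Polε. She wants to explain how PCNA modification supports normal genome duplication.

**1. What can she conclude so far?**

She can say that the allele impairs replication and is probably hypomorphic, meaning partly functional. She should not even write that it suggests a role for modification. Cells lacking the ubiquitin ligase Rad18 replicate at nearly normal bulk speed, and Polε binding is not detectably lowered without either Rad18 or the SUMO ligase Pli1. The substitution probably harms PCNA itself.

**2. How could she tie a phenotype to ubiquitylation?**

She should run wild type, K164R, rad18Δ and rad18Δ K164R together, adding pli1Δ for SUMO, and score S-phase entry apart from progression. A phenotype qualifies when rad18Δ and K164R both show it and combining them adds nothing. Slightly delayed entry is an example. Because reports are mixed, these strains also check whether the pattern holds in her hands.

**3. Would normal dot blots in rad18Δ make ubiquitylation irrelevant?**

No, because totals conceal local delays. Comparing BrdU sequencing profiles at equal overall replication should reveal late regions trailing in rad18Δ. She should also look for reduced chromatin-bound PCNA and extra single-stranded gaps.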